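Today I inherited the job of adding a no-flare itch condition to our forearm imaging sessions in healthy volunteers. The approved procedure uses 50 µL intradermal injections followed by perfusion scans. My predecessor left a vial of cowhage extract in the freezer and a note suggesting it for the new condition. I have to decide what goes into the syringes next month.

I can't use that vial. Cowhage stays nearly flare-free only on spicules. Injected, it flares over roughly ten times as much skin, probably because it reaches deeper mechano-insensitive C-fibres. I'll inject β-alanine at 8.9 mg/mL and, separately, BAM8-22 at 0.04 mg/mL, in synthetic interstitial fluid at pH 7.4. Both itch while largely sparing those fibres, and a little local redness from BAM8-22 is acceptable at this dose. The evidence is slim, so I'll first compare their vasodilated areas with vehicle and histamine sites in a pilot.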